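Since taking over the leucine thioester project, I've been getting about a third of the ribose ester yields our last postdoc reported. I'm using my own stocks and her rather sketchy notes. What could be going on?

My best bet is that your reaction pH differs from hers, since thioester batches carry varying amounts of acid from deprotection. I'd check these in order:

1. Measure the pH after mixing and again at the end. Too low slows transfer, while too high hydrolyses the product. Compare 6.0, 6.5 and 7.0, adjusted with the thioester present.
2. Check whether you're using a nucleotide, such as AMP, where she used the nucleoside. A 5′-phosphate can strongly slow transfer, probably by raising the diol's pKa. This may not hold everywhere, so if your substrates could differ, run both side by side.
3. Assay your thioester by NMR against an internal standard. Salt, water and free leucine all reduce the real dose, so correct for them and dissolve it fresh. Check the nucleoside or nucleotide stock by UV, and match her concentrations as well as her equivalents.
4. Sample at 2, 6 and 24 hours, since the ester can peak and then decay. Quench to pH 3, keep samples cold and analyse promptly.
5. Reprocess one of her raw spectra or chromatograms. She may have summed the 2′, 3′ and diacylated esters, or reported conversion where you report isolated yield.

If any of her materials survive, run them beside yours and swap one stock at a time. Failing that, send her your exact procedure and ask what she did differently, as people spot a missing step more easily than they recall one.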